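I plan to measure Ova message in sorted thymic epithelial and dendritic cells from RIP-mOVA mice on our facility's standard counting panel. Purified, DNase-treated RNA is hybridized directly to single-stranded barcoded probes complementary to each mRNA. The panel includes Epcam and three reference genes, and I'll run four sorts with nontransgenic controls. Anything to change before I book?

The usual worry is transgene DNA, which your DNase step addresses. A subtler question is whether the count includes something besides its named target, and so runs high. X-ray estimates of metal bound to peptides can do that, probably because trapped salt is counted too.

In RIP-mOVA, ordinary qPCR finds Ova in several presenting subsets, including dendritic cells, unlike the restricted pattern in RIP-OVAhi. Antisense RNA may contribute, because standard cDNA synthesis and PCR turn both strands into the same product.

Your method has no such step. A probe complementary to the message cannot pair with the antisense strand, and nothing is copied beforehand. Your counts above background will therefore reflect sense RNA. Book the run, and analyse it with your planned controls and normal settings.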